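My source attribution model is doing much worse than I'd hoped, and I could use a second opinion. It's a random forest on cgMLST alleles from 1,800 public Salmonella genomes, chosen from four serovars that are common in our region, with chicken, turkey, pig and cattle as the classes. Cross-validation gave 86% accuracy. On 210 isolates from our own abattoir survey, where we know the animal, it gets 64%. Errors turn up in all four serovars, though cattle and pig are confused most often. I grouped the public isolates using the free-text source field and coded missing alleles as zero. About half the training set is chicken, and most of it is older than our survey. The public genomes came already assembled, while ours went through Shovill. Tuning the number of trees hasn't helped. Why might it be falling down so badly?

Most likely the 86% is inflated by near-identical genomes falling on both sides of your cross-validation splits, and 64% is closer to the real performance. I'd work through these in order:

1. Test for leakage. Public collections are full of outbreaks and repeat sampling. Cluster at about 10 allele differences and rerun with whole clusters held out, then try holding out BioProjects or the latest years. If accuracy falls into the 60s, you've explained most of the gap. Keep a few genomes per cluster and host, and use grouped folds from now on.

2. Compare missing loci between datasets. The forest can learn zeros as a signature of a submitter's assembly pipeline. Call everything with one scheme and caller, drop loci missing in over 5% of either set, and impute the rest. Reassembling 30 public read sets with Shovill will show whether predictions move. Also check that allele numbers are treated as categories, for example by one-hot encoding, since their order means nothing.

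3. Audit the labels. Read the source text for 100 or so records, concentrating on pig and cattle. Remove feed, environmental and mixed meat samples, and prefer isolates taken from animals.

4. Allow for class balance. A half-chicken dataset can score well while doing poorly on other hosts. Use class weights or balanced sampling, and compare recall per host, because a survey richer in pigs and cattle would lower accuracy by itself.

5. Check coverage of your population. Find each survey isolate's distance to its nearest training genome. If errors rise with distance, you need recent local isolates.

Some pig and cattle confusion may remain because lineages such as Typhimurium and its monophasic variant circulate in both. If close neighbours come from both hosts, report probabilities or merge those classes.

Before refitting, score a baseline that assigns each serovar its commonest host, to see what cgMLST adds. Keep the 210 out of tuning so they remain a fair test.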